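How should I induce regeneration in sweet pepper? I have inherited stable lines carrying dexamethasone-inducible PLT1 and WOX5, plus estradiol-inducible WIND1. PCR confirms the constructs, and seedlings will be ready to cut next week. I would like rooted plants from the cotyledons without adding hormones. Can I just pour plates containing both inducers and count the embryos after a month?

Best answer: I would induce one small spot with an alginate bead. In comparable tomato lines, dexamethasone plates cover explants with structures that never get past the globular stage. A bead gives fewer embryos, but they can become plants. Beads also work in pepper with WIND1 co-induced.

Drip 10 µl portions of sterile 1.6% alginate into excess 1% calcium chloride. Equilibrate the beads for over an hour in liquid Murashige and Skoog medium with vitamins, 20 g/l sucrose and 0.5 g/l MES, pH 5.8. Soak them again in that medium with 10 µM dexamethasone, adding 1 µM estradiol for your WIND1. Lay young cotyledons on plates free of hormones and inducers, and set a bead on each upper surface.

A two-hour soak and one bead, left until embryos show, are starting guesses. Expect embryos in two to four weeks. Move them to inducer-free medium once cotyledonary, allowing about eleven weeks overall for rooted plants.

The evidence is qualitative, so include solvent-only beads and a few of your proposed plates. Compare cotyledonary embryos and rooted plants per explant, since early counts can mislead.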